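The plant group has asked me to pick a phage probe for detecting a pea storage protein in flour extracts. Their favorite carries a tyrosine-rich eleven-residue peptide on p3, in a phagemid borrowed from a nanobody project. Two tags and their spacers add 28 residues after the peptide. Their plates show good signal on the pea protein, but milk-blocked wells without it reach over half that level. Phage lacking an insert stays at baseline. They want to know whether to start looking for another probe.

Before replacing it, I need to separate the peptide from the way it is presented. A short aromatic peptide on a long tagged tether can bind blocked wells even though it is selective in another context. The insertless phage tells me only that the tether isn't sticky alone. Swapping blockers would leave the suspect pairing intact, so the experiment that matters is changing the tether under the same peptide.

First, I'll design outward-facing primers to delete the tags and intervening amber codon by inverse PCR. The product should encode the signal peptide, the probe, three alanines and p3, which I'll verify by sequencing. I'll make an insertless counterpart too. We detect the phage coat, so losing the tags costs nothing, and I won't add a glycine-serine stretch out of habit.

Second, I'll prepare all four phages together, measure their virion concentrations and equalize them. Otherwise, a weaker stock could look like a cleaner probe.

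Third, I'll run serial dilutions of each on pea protein and on milk alone, and inspect both curves separately.

Fourth comes the decision. Lower milk signal with preserved target signal means we keep this probe on the short spacer. Unchanged background sends me to test plastic and individual milk components, since trimming cannot cure an inherently sticky peptide. Loss of target signal could mean a recessed site, and only then will I try a longer spacer.

Finally, I'll check the probe against flour extracts with and without pea. If the group moves to synthetic peptide on a strip or bead, I'll test it on that support beside their earlier candidates, because the order of merit can change with format.

I should tell them that support for this fix is slim, that its cause is unknown, and that three alanines is only a starting point. Our own curves will show whether it applies.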